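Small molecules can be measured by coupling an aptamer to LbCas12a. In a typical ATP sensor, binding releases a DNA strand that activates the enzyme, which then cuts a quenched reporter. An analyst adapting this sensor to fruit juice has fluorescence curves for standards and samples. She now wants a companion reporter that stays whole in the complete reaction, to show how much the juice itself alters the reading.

The companion should carry locked nucleic acid (LNA) at every position. The customary protective chemistries, phosphorothioate and 2′-O-methyl, remain cleavable by activated LbCas12a even when used throughout. Their rising fluorescence would be wrongly attributed to the juice. Partial LNA substitution is useful for favoring a cut site, but gives incomplete protection.

Support for this choice is limited and varies between laboratories, so validate it in both buffer and juice. Use 50 nM enzyme, 50 nM guide and 20 nM activating DNA at 37 °C. Monitor candidate and plain DNA reporters separately at 200 nM, with and without activator, beyond the assay's duration.

The cleaved fraction is (F − F0)/(Fmax − F0), where F and F0 are the reporter's signals with and without activator, and Fmax comes from equimolar, identically labeled, fully digested DNA. It should be indistinguishable from zero while plain DNA responds strongly.

Finally, sample a 500 nM reporter reaction over time, stopping aliquots at 65 °C for 10 minutes. A 20 percent polyacrylamide, 8 M urea gel should show only a persistent full-length band.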